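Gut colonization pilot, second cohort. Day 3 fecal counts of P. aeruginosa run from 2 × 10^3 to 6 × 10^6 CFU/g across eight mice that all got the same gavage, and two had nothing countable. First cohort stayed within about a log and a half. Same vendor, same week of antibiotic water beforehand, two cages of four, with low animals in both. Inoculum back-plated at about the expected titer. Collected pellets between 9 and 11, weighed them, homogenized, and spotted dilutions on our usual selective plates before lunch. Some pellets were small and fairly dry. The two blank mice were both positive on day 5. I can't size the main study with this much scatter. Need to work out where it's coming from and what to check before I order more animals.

My best bet is uneven early colonization, exaggerated by poor recovery from the small, dry pellets. Low animals in both cages argue against a cage effect, and the back-plate clears the inoculum. Weighing error alone can't explain 3.5 logs.

The likeliest biological cause is uneven antibiotic exposure, since mice can avoid medicated water, and dry pellets could mean they were drinking less. I'll compare body weights, bottle changes and the gap between antibiotics and gavage across cohorts, and check for difficult gavages. If the low mice lost the most weight, I'll ask the vet about sweetening the water or dosing individually.

Next is sampling. Dry pellets disperse badly, and a 10 µL spot from 20 mg in 1 mL only detects 5 × 10^3 CFU/g. My blanks may simply have been below detection, though cagemates could also have reseeded them by day 5. I'll plot counts against pellet weight and check how many colonies the low values rest on. From now on I'll collect two or three fresh pellets per mouse, soak them in cold diluent for 15 minutes, bead-beat, and spread 100 µL undiluted alongside the spots.

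The selective plates could also be losing stressed cells. If ours are LB-triclosan and we homogenize in PBS, half an hour in the buffer can leave some strains alive but less able to form colonies on them. In that case I'll check that counts fall tenfold per dilution and also plate on Vogel-Bonner minimal agar, which selects without triclosan. Spiking Pseudomonas-free fecal homogenate with a known dose, holding it for our usual processing time, and comparing two plate batches against the inoculum count on LB will catch a gross loss.

The quickest way to separate these is to take three pellets from each mouse, if I still have them, process each separately and plate in duplicate. Disagreement between duplicates points to plating, and between pellets to sampling. If pellets agree within about half a log but mice don't, and the spike recovers well, the scatter is biological.

Before ordering, I'll also look at the day 5 spread. If it has tightened, I'll use that later endpoint. Otherwise I'll size the study on the SD of log10 counts from both cohorts, with more cages of fewer mice and treatments balanced across cohorts.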